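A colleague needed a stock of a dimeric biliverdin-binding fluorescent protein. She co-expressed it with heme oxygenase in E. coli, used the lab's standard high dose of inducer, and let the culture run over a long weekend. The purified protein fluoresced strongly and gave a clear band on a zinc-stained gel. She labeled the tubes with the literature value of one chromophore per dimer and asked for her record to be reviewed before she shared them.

The record establishes that some chromophore is covalently attached, but neither test reveals how many chains carry it. The literature value may reflect someone else's culture conditions. At her high inducer dose, most chains could be empty, probably because biliverdin production lags behind translation. A long incubation does not guarantee that it catches up.

She should replace the label with a measurement. Denaturing LC-MS of the intact protein distinguishes apo chains from holo chains by about 583 Da. Summing over both elution windows and deconvoluting gives f = holo/(apo + holo), assuming equal response. Chromophores per dimer then average 2f, and any f above one half means some dimers carry two.

The most useful change is to repeat the culture with a tenth of the inducer. For smURFP, that can move loading from roughly a fifth of chains to a large majority, so her label could err in either direction depending on induction. Support beyond that protein is thin. She should measure both preparations and weigh occupancy against yield before distributing either.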